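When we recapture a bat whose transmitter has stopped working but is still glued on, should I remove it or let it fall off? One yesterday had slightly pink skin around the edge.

Remove it if it comes away easily, since a dead tag is only a burden, but never pull against firmly stuck skin.

1. If it's loose, snip the fur beneath with blunt-tipped scissors, keeping the skin in view.
2. Soften remaining glue with a little medical adhesive remover approved in your protocol, then wipe clean and release the bat warm and dry. Avoid acetone.
3. If it's firmly attached over healthy skin, leave it, as most drop within a few weeks.

Slight pinkness is usually mild irritation, but it would tip me towards gentle removal. Swelling, discharge, broken skin or a tag that won't budge from inflamed skin needs your vet. Note yesterday's bat for a recheck, photograph the patch if you recatch it, and don't retag it.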